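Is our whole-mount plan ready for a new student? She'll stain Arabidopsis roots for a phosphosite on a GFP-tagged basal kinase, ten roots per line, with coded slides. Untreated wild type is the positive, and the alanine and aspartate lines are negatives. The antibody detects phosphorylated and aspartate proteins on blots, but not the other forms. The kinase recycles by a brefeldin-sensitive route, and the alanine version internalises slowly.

Your key assigns controls by whether they can be phosphorylated. An antibody responds only to whether something it binds is present at fixation. A natural mark can come and go too quickly to accumulate, while a lookalike written into the protein persists.

Here the phosphate seems to accompany internalisation, and your blot says that aspartate is a good enough lookalike. She could see a blank positive and a bright negative, and throw away a perfect run.

So change the key first. Wild type may not stain at the membrane despite strong GFP, probably because its phosphorylated form spends only a short time inside the cell. The mimic can stain there, since phosphatases leave it intact. Make it the candidate positive for detection. Add wild type given 10 µM brefeldin A for 30 minutes, with equally treated alanine roots and a knockout lacking epitope-sharing relatives.

After confirming these controls in independent runs, tell her to accept slides when mimic staining tracks GFP, treated wild type gains internal signal with GFP, and treated negatives show no comparable gain.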